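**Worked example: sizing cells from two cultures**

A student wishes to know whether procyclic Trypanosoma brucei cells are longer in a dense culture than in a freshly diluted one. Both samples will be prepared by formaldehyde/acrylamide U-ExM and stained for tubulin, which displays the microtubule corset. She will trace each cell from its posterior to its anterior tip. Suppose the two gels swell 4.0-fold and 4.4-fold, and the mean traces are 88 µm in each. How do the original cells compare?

Dividing by the gel factor is valid when the dimension being measured enlarges in proportion to the gel. In these cells, the calculation disagrees with electron microscopy for the side-to-side spacing of corset microtubules near the coverslip, which is roughly a quarter wider than predicted. That spacing has to be measured directly and quoted in expanded units.

The student, however, is measuring cell length, and cell length follows the gel in this organism and protocol. The corset stain merely supplies the outline. The distance between neighbouring microtubules appears nowhere in her calculation, so the reason for its excess has no bearing on her answer.

The ordinary conversion therefore applies:

native length = expanded length ÷ gel factor

Each sample takes the factor of its own gel. The first mean is 88 ÷ 4.0 = 22 µm, and the second is 88 ÷ 4.4 = 20 µm. She should convert every trace in this way and compare the two distributions in native micrometres, reporting a mean that is 2 µm greater in the first culture.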